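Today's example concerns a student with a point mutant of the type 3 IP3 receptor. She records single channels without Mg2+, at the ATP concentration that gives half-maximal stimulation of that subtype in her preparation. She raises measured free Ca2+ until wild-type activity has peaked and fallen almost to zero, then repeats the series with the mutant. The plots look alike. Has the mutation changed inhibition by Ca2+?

Most of you would fit the two curves and compare their descending halves, and here you would be right.

When might that mislead you? In the type 1 receptor, saturating free ATP can make an inhibition mutant look normal, even if you try another IP3 concentration. We know much less about this in other subtypes, and their ATP affinities differ, so the precaution is to work near the subtype's own EC50. That is exactly where she recorded. ATP saturation cannot explain her matching plots.

So we carry on. Write open probability as Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). The A terms are the limiting levels, K is the calcium concentration halfway between them, and p sets the steepness. Fit once for the way up and once for the way down. Then ask whether the mutant needs more calcium to close, or retains more activity at the end. If neither differs within reasonably tight error bounds, she should conclude that she has detected no change in inhibition.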